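Blotting for gasdermin D is supposed to measure activation of a cell-death protein. I read today that infected cells can yield two fragments of almost equal size, only one matching the pore-forming form. Antibodies recognise both, so measuring them together exaggerates activation.

I also read about enzymes that extend chains with alternating neutral and charged units. On an ion-exchange column the two shifts can cancel, leaving short products hidden under the starting material. Each time, one position holds more species than the observer counts.

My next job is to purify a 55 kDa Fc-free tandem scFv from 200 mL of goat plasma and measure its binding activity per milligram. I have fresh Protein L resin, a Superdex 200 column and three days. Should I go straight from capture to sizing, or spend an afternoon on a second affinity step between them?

I would be treating my monomer peak as those readers treated their band. Any goat protein inside it would add milligrams without binding antigen, making the fragment look weak.

Bovine plasma gives me grounds for suspicion. Protein L supposedly ignores bovine immunoglobulin, yet its eluates can carry IgG, albumin–product complexes and a 50 kDa kappa species that accompanies the monomer. Goat needs its own check.

I'll allow the afternoon and assay the eluate for goat IgG. If it's there, I'll pass the eluate over Protein G in PBS, pH 7.2, keeping the flow-through, since my fragment has no Fc to hold it back. That may leave kappa chains, so after sizing I'll blot for albumin and silver-stain 500 ng per fraction on 8% gels. I'll avoid pooling fractions rich in a 50 kDa band that halves on reduction.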